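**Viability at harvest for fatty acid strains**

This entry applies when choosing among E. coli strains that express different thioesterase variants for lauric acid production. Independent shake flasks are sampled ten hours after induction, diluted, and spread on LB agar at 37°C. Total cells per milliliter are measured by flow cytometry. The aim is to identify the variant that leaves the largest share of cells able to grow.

Counting everything the next morning confuses recovery speed with survival, because a slower producer may be much more viable.

1. Mark overnight colonies provisionally, since stressed cells may start late.
2. Keep all dilutions at room temperature, protected from drying, so latecomers can grow.
3. Recount daily until every strain adds nothing for two consecutive days, because delays differ. Allow at least five days, which is only a rough guide.
4. Rank by final CFU/mL divided by total cells/mL. Record plateau time separately, since delay does not predict survival.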